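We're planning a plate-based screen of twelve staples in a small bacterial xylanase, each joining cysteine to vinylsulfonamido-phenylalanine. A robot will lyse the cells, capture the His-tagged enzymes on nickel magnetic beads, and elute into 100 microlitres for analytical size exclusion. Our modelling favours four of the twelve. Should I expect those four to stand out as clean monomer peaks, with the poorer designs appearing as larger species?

That expectation assumes that capturing a chemically reactive protein leaves its products unchanged. But wherever a bond can form either within a chain or between chains, added sequences and local conditions have an opportunity to shift the balance.

In your screen, the additions are the tag and the beads. Myoglobin carrying the same electrophile can oligomerize when His-tagged and nickel-purified, at sites that otherwise give mainly monomer. Since the cause is unknown, I can't say that a xylanase on beads will follow suit. I would suspect, though, that even your favourites could show larger species, making the modelling look worse than it is.

My default would be to express them tag-free, purify by ion exchange at a pH suited to the enzyme's isoelectric point and stability, and incubate overnight near pH 8.5 before scoring. If you need the robot, first prepare two favoured designs both ways, with the same final incubation. Similar profiles would support using the beads, while extra oligomer in the tagged samples would mean screening untagged. In either case a monomer may still be unstapled, so treat it with iodoacetamide and look for the 57 Da gain that marks a free cysteine.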